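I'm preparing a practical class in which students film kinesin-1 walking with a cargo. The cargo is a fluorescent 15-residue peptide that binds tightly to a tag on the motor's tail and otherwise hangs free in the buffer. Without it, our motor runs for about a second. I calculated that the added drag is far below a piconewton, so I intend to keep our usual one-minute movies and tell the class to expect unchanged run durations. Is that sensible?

Yes, that prediction is sound. A drag calculation can mislead when the cargo is much larger than the motor, as kilobase DNA is. Such a cargo slows diffusion away from the microtubule, allowing a detached motor to rebind unseen and join two runs into one. Your peptide weighs only around 2 kDa, a tiny fraction of the motor's mass. The complex will diffuse away essentially as fast as the motor alone, so there is no reason to budget for longer runs.

Keep the one-minute movies and your normal buffer. Set the illumination so that the dye lasts much longer than a typical run, and choose microtubules long enough that few motors reach an end. Have the students trace each run from landing to disappearance, marking any that are cut short by the end of the track or movie. They should fit an exponential with the same minimum duration you use for the motor alone and calculate a confidence interval. They can expect about one second and report the fitted value as it stands.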